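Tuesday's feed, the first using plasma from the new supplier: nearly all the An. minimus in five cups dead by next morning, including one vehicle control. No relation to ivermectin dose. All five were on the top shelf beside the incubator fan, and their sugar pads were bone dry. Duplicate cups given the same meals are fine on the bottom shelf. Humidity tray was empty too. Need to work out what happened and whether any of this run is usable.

Almost certainly desiccation. With the humidity tray empty, the fan would have dried out the top-shelf pads and the mosquitoes with them, possibly with some extra heat. The dead vehicle control and lack of dose response argue against ivermectin, and the healthy duplicates on the same meals clear the new plasma of causing these deaths.

I'll exclude all five cups in full, survivors included, and record them as an incubator failure. Abbott's correction can't rescue mortality like that. Any other cups on that shelf should go too, so that exclusion depends on position rather than outcome.

The bottom-shelf cups are provisionally usable, and I'll keep scoring them to the planned endpoint. They need their own vehicle control to stay within our usual limit, and enough doses on either side of 50% mortality to support a fit. They shared the dry incubator, though, and mild stress could lower the LC50 even with acceptable controls. With the lost replication as well, I'll flag this as supporting data and repeat the feed before quoting a value. If the remaining control fails, the whole run goes.

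Today I need to refill the tray, replace all the pads and note the cup positions before moving anything. Then I'll leave a logger on each shelf overnight, each beside a cup of spare females with a wet pad, aiming for our normal temperature and 75 to 80% humidity. If both cups are fine, the refill has fixed it. If the top pad still dries, airflow is the problem and that spot needs a baffle or should stay empty. If it runs hot, the incubator needs checking, and I'll use only the lower shelves meanwhile.

For the repeat, I'll use larger pads under inverted caps, randomise cups across the safe positions, and add the tray to the daily checklist, with a top-up before weekends. Duplicates should stay on separate shelves where possible, since that is what saved part of this run.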